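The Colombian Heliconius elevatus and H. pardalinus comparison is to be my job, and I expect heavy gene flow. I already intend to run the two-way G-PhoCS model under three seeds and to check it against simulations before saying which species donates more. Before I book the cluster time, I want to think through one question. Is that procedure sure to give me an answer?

No, it isn't sure to give me a direction. Beyond roughly one effective migrant per generation, runs on the same data from these butterflies return conflicting amounts and directions. Three seeds do expose that conflict, which a lone posterior would hide, but exposing it doesn't cure it.

I can't promise that extra cluster time would cure it either. The chains might be too short, the prior might hinder convergence, or the populations might be so mixed that little information remains. The cause is unsettled, as is the benefit of more loci or another program.

So I'll fix my rules now. I will keep the three outputs separate and turn each into migrants per generation, Nm. For each direction, that means multiplying the mutation-scaled migration rate M by the θ of the species receiving the migrants and dividing by 4. If M were 600 and the recipient's θ were 0.02, Nm would be 3. Then I'll compare both directions across the outputs, treating 1 as a rough boundary.

Should the values be low and consistent, I can give them with directions and credible intervals. Should they be high, consistency is only the first requirement. I will also simulate data like mine, under one-way flow and under equal flow, and analyse them with my exact settings. The first must return the true direction, and the second must show no spurious imbalance.

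Even if those checks fail, I can still conclude that exchange is extensive, and I'll look to FST and ancestry tracts for corroboration. Anyone who needs a single number can have the highest Nm, marked as the maximum across runs.

I'll book the time. Unless high estimates pass both the replicate and the simulation checks, my write-up will say that Nm exceeds 1 and that its precise value and direction remain unresolved.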